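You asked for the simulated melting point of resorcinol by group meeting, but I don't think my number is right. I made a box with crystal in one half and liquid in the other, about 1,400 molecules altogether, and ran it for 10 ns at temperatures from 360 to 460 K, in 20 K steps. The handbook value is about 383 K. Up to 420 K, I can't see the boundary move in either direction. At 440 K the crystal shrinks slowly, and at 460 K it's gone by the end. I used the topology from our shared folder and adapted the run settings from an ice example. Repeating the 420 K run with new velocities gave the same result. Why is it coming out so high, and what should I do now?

Your number may not be high at all, because these runs only show that the model melts below about 440 K. You haven't seen growth, so you have no lower bound. Most likely, the interface moves too slowly to see in 10 ns, which new velocities wouldn't change.

1. Plot potential energy and the number of crystalline molecules against time for your existing runs. Falling energy indicates growth and rising energy indicates melting, often before either is visible.
2. Check the ice settings, the next suspect. Box dimensions need to scale independently, or have the lateral ones fixed at the crystal's equilibrium size for each temperature, since strain shifts melting. Match the cutoffs and dispersion correction to your force field.
3. Extend 380, 400 and 420 K to 100 to 200 ns each, and add 430 K. The melting point is where the growth rate crosses zero.
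4. If the crystal grows well above 383 K, suspect the topology, as general force fields often miss by tens of kelvin. Check its density and enthalpy of fusion, and your polymorph, since beta is the form stable near melting.

If nothing grows even then, we'll need a free-energy calculation. For group meeting, bring the energy plots and report "below about 440 K, lower bound not yet established."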